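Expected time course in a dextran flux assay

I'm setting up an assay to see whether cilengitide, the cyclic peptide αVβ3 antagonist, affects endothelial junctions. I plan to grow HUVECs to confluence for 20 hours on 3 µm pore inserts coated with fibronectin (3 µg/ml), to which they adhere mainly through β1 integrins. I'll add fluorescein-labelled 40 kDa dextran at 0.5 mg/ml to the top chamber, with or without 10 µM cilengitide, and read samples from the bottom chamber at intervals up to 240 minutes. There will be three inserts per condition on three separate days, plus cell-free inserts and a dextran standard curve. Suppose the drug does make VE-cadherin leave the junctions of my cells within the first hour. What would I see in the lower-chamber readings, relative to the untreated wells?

A 40 kDa dextran crosses an endothelial monolayer mainly between cells, so losing junctional VE-cadherin should increase its flux. You might wonder whether cilengitide would simply detach the cells, but their attachment to fibronectin is mainly through β1 integrins, which it largely spares. The monolayer should stay in place while its junctions loosen.

The lower chamber accumulates tracer, so permeability is reflected in the slope of the curve. Untreated wells should show a slow, roughly steady rise. Treated wells will initially track them, and the visible difference will lag the junctional change a little while extra dextran builds up. Convert readings with your standard curve, correct for sampled volume, and compare slopes within each day.

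Expect the treated curve to steepen during or shortly after the first hour, then pull progressively above the untreated curve through 240 minutes while the junctions remain open. It should stay below the cell-free inserts. The size of the increase will depend on how tight your untreated monolayers are.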